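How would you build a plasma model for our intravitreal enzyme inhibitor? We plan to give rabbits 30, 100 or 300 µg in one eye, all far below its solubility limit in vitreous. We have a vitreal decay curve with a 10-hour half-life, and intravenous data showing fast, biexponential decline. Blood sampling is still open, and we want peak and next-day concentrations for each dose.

Precipitation into a depot is the obvious worry, but your doses are too dilute for that. The gap is at the join between your datasets. When two ends of a pathway are measured separately, connecting them directly assumes that the middle takes no time, and a slow middle would smear out delivery.

Drug leaving the vitreous can behave this way, probably passing through a stage almost as slow as vitreal loss. A direct model may then put the peak many hours early, roughly double its height and understate next-day levels. Reports conflict, and some drugs peak well within one vitreal half-life, so let your samples decide.

Simulate one version with direct input and another with a transit amount B, where dB/dt = k1·A − k2·B and A is the amount in vitreous. Feed k2·B into your two-compartment systemic model. Start k2 at k1, about 0.07 per hour, and vary it threefold each way. Sample densely from the first hour to 30 hours, with a tail to 60. Fix k1 and the intravenous rates, confirm dose proportionality, and fit one k2 across all doses. Judge the versions by curve shape, since their total areas are identical.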